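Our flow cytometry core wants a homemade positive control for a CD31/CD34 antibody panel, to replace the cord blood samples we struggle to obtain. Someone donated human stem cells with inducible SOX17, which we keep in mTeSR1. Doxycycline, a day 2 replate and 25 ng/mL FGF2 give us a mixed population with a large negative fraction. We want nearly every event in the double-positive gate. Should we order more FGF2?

Order E8 instead. You are already near the dose where FGF2 stops adding much, but what the stem cells grow in before induction can make a large difference. Passage them about three times in this albumin-free medium, then run your usual conversion. Roughly 90% double-positive is a reasonable hope, compared with perhaps 60% without adaptation. That expectation comes from a single embryonic line, so test yours alongside an mTeSR1 flask, with matching doses and staining days. If the adapted cells do better, freeze them as your starting stock.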